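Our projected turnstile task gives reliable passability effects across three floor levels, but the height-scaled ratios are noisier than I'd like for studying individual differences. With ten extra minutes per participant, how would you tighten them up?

I'd spend most of the time on more trials near each person's threshold, since threshold error probably dominates the noise.

Use two minutes to measure eye height and shoulder width twice and fix the viewing position. Spend six on roughly 90 adaptive trials, 30 per floor level, interleaved and started near the existing estimates.

Use the last two for perceived eye level, which varies between people and can rise with the floor. Have them set a line to eye level six times per floor, alternating top and bottom starts. Divide thresholds by its mean height above that floor in scene units. This may not reduce noise, so report geometric ratios too.

Fit all three levels together in a hierarchical psychometric model with a small fixed lapse rate. Estimate each person's overall threshold and their slope against log eye height, because simple ratios mix these two when scaling is partial. If the slope is your main interest, put the extra trials at the two extreme floors.

Check split-half reliability for slopes and both ratios, aiming for about 0.8 after Spearman-Brown correction. If slopes remain unreliable, use overall thresholds for individual differences and keep the floor effect at group level.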